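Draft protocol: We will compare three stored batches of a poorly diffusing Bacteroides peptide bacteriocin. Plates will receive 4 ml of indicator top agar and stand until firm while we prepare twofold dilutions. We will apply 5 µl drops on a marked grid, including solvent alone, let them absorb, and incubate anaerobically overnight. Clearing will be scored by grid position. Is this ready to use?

Comments: Scoring by position relies on a surface deposit staying where it was put. Such deposits can shift, but that takes a force, such as liquid flowing across them. When top agar is poured over old producer spots, it apparently drags these peptides into streaks and outlying patches, so clearing may be credited to the wrong source.

Here the agar has set before any peptide arrives, and nothing flows over it afterwards. Each cleared position can be attributed to its own drop, so proceed as drafted.

1. Pour the lawns and prepare the dilutions.
2. Apply the drops and solvent control to the firm agar, and let them absorb.
3. Incubate, and report each batch's greatest inhibitory dilution.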